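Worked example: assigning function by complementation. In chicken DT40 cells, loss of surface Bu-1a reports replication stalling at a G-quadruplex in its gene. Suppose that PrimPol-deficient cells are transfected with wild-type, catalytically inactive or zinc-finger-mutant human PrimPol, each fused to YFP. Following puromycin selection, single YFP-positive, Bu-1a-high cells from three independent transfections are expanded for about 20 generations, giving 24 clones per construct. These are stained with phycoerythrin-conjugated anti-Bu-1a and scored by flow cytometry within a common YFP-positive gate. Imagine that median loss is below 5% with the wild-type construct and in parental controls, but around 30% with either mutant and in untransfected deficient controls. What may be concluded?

I'll start with what this reporter relies on. It needs dividing cells in which stalling at the quadruplex disrupts inheritance of the active chromatin state, leaving descendants with less Bu-1a. That is a property of the DT40 locus being used here. Starting from single Bu-1a-high cells and allowing equal numbers of generations means I am comparing losses that arose during expansion.

Complementation also assumes that a tagged human protein can work with chicken partners. If it couldn't, failure of the mutants would tell me nothing. But the wild-type fusion brings loss from about 30% down to the parental level, so neither species nor tag is a meaningful obstacle.

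Could the mutants simply be missing, or could YFP distort the staining? Transgenes can be silenced, but the common YFP gate restricts scoring to cells with broadly comparable fusion expression, and 24 clones from three transfections make integration effects an unlikely explanation. YFP can spill into the phycoerythrin channel, but to fake rescue it would have to hide Bu-1a-low cells only with the wild-type construct. The mutants carry the same fluorophore in the same gate and show as much loss as untransfected cells, so I can dismiss that.

Now I ask what the mutations separate. The catalytic mutant loses both polymerase and primase activity. Disrupting the zinc finger abolishes priming while leaving a core that can still extend existing primers. If that extension activity were enough, I would expect the zinc-finger mutant to rescue at least partly, and it doesn't.

I conclude that human PrimPol complements the deficiency, and that both its catalytic activity and an intact zinc finger are needed to keep Bu-1a expression stable. This supports repriming as the way PrimPol limits the consequences of stalling at this quadruplex, with polymerase activity alone being insufficient, although the priming event itself is inferred from the genetics.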